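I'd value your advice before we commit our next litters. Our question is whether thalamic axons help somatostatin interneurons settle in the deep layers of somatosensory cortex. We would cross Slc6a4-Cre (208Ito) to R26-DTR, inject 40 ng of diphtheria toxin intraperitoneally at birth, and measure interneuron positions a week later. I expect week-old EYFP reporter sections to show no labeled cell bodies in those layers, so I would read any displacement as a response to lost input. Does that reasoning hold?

Your interneurons will be settling in a layer that is itself depleted. Under this protocol, layer 6 ends the week with only about half its normal complement of Tbr1-positive neurons. It will still look reporter-negative, because the weak label present at birth does not persist.

Start by reserving EYFP pups for imaging on the injection day, in addition to your week-old group. Any population showing label in either group needs a count after ablation. Sample cortex in 850 μm strips, and work out 100 × ablated count / control count against Cre-negative pups injected with the same toxin dose. Stain newborn tissue for the receptor wherever you find unintended losses.

To test the input hypothesis, electroporate the receptor into the thalamus at embryonic day 11.5 and dose at birth. Look for displacement in the same direction, as transfection is too variable for comparing magnitudes. Also ablate layer 6 alone. Hands-on experience suggests that cortical electroporation at that age can do this, but verify similar depletion before accepting an absence of displacement.

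Allocate litters to these comparisons, and hold the claim about thalamic input until they are done.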